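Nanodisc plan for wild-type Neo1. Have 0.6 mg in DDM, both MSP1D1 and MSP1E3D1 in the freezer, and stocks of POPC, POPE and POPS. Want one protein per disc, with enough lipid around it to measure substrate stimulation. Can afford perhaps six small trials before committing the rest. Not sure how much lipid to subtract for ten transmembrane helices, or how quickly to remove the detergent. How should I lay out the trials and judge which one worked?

I'll use MSP1E3D1 for all six trials, since its roughly 12 to 13 nm disc leaves much more lipid around Neo1 than MSP1D1. Empty discs take about 120 to 130 lipids per MSP, and ten helices displace roughly 20 per leaflet. At ten MSP per Neo1, which favours single occupancy, most discs will be empty, so the correction is only about four lipids per MSP.

Each trial gets 40 µg Neo1 (0.3 nmol) and 3 nmol MSP in about 75 µL, leaving 360 µg for the final prep. The first three will use POPC at 90, 110 and 130 lipids per MSP. The fourth repeats 110 with faster detergent removal. The last two use the winning conditions with 20% POPE or 20% POPS. Both are candidate stimulating lipids, so they must stay out of the baseline discs.

I'll dissolve the dried lipid at 50 mM in 100 mM cholate, then mix everything at about 15 to 20 mM final cholate, keeping glycerol below 3%. After an hour on ice, I'll add washed, damp Bio-Beads SM-2 to 0.6 g/mL in three portions an hour apart and rotate overnight at 4 °C. The fast trial gets all its beads at once for four hours. Capturing Neo1 by its tag then removes empty discs, provided the MSP doesn't share that tag.

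The winner should give a symmetrical peak slightly ahead of empty discs on a Superose 6 Increase 5/150, little void material, and about two MSP per Neo1 against gel standards. Among those that pass, I'll choose by recovered vanadate-sensitive activity, then compare PE and PS with POPC alone. Large, lipid-rich material calls for less lipid, while aggregated Neo1 with free MSP suggests too little.

Before spending any Neo1, I'll rehearse with empty discs to check the lipid stocks. I'll also save a few micrograms in DDM as an activity reference. If the discs look good but are inactive, I'll replace cholate with DDM, then fall back on proteoliposomes.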